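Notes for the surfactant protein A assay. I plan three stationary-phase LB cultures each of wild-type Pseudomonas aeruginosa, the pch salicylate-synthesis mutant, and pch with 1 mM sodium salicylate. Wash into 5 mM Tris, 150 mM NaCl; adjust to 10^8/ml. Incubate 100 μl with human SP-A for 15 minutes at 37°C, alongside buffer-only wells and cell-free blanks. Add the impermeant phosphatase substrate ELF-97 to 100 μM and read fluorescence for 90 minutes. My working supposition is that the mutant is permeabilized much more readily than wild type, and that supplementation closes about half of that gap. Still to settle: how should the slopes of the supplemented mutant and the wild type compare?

A supplemented mutant cell grows to stationary phase in 1 mM salicylate and builds its envelope under those conditions. It is then washed and diluted into Tris-saline, where free salicylate, a small and permeant weak acid, leaves the cell. Over the next 15 minutes it meets SP-A, and during the following 90 minutes any breach in its envelope lets ELF-97 reach its phosphatases.

One concern is that salicylate could suppress those phosphatases, so that a leaky cell looks protected. Direct inhibition would require enough salicylate to remain during the reading, but washing and dilution should leave roughly micromolar concentrations or less, and salicylate is neither a potent nor an irreversible general phosphatase inhibitor. A lasting change in enzyme expression is possible, but activity would have to fall by tens of percent to rival the supposed rescue, and by more to bring the slope down to wild type. Nothing here suggests that, and all three cultures have the same phosphate supply. A lysed aliquot of each would confirm comparable total activity.

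The opposite concern is that protection could fade once the supplement is gone. However, the cell is now without nutrients and is not dividing, so it has little capacity to replace its envelope during the transfers and the assay. It should meet SP-A in essentially the state established during growth, particularly over the early part of the trace.

On the working supposition, the supplemented mutant should have a steeper slope than wild type, roughly midway between wild type and the unsupplemented mutant. The comparison should use the early linear portion, after any precipitation lag, with each culture's buffer-only slope subtracted. For illustration, if wild type gives 1 and the mutant gives 5, the supplemented mutant should give about 3.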